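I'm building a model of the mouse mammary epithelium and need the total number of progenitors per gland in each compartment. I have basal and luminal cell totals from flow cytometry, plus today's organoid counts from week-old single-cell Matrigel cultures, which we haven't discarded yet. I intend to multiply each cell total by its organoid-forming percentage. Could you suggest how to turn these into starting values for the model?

Fix the percentages before multiplying. Small clones escape inspection, so your luminal pool could come out at about half its size while the basal pool is much less affected. Harvest all wells individually today, blank-looking ones included, and replate them in secondary colony assays. After 6–7 days, multiply each compartment's cell total by the proportion of its wells that yielded epithelial colonies. Give colony output per positive clone its own parameter, or the model will confuse productivity with abundance. These pools describe potential after culture; pre-existing activity requires assaying freshly sorted cells.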